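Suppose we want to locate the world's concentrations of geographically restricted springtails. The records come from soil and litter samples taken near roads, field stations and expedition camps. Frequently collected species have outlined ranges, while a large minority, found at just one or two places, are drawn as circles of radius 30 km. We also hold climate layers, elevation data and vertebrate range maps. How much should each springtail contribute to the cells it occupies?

Begin by giving each species one unit of credit, spread evenly over its range area A. Its contribution to an occupied cell is then proportional to 1/A.

Now consider how A arises. A springtail occupying 100,000 km² but collected once is assigned 2,827 km². Its weight is 35 times too high, and all its credit lands where someone took a sample. Other poorly known species from that sample pile onto the same circle, creating an apparent center of endemism.

A floor of two circle areas only halves the excess. To remove most of it, the weight must be fairly flat across the range sizes such species might really have, and decline like 1/A beyond them. A function with this behavior is

**w = 1/(A + c), with c far larger than a circle.**

At c = 60,000 km², the excess becomes 160,000/62,827, or about 2.5. Rarity still counts, since the once-collected species outweighs one covering a million km² by 17 times. The procedure follows.

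1. Retain all species, sum w in equal-area cells, and define centers, say as the top 10% of land.
2. Repeat for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Closely spaced small constants can agree simply because they share artifacts.
3. Adopt the smallest c that largely removes circular specks while preserving well-documented small centers. Report which centers depend on it.
4. Compare the result with smoothed record density. Fit a random forest predicting log rarity from density, climate, elevation, biogeographic realm and vertebrate rarity, tuned by spatial cross-validation. Predict with density at its maximum everywhere, note which centers drop out, and treat new ones as survey targets.

The algebra does not establish 60,000 km², which is a visual choice unvalidated against true ranges. Excessive c approaches plain richness, so regional maps or truly localized lineages may need less. Where surveys firmly establish small ranges, 1/A may suffice.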